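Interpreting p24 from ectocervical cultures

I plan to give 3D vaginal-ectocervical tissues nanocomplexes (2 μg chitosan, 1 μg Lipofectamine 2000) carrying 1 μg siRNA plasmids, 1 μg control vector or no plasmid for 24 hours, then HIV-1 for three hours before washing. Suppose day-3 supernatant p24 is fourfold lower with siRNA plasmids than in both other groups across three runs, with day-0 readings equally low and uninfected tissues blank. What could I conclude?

p24 is the HIV-1 capsid protein, and in a supernatant it can come from either leftover inoculum or newly infected cells. Your equally low day-0 readings indicate that washing removed free inoculum similarly in all groups, and the blank uninfected tissues show that the tissue contributes no signal of its own. The p24 that accumulates by day 3 is therefore a reasonable measure of virus production.

Production also depends on the condition of the tissue, and chitosan and cationic lipids can affect membranes and cell proliferation. To explain a fourfold difference, however, the carrier would have to act much more strongly in the siRNA group. All three groups receive the same 2 μg of chitosan and 1 μg of Lipofectamine for the same 24 hours, and the control vector also matches the 1 μg of DNA, so its complexes should have similar charge and uptake. Any carrier effect on proliferation is shared and would not account for the gap.

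You could conclude that pretreatment with the siRNA plasmids reproducibly reduces HIV-1 production in these tissues, lowering day-3 p24 by about 75% relative to either control. The agreement between the control-vector and no-plasmid groups shows that delivering plasmid DNA does not itself suppress p24, which ties the reduction to the siRNA-encoding inserts. This is partial inhibition at the time measured, and it could reflect fewer infected cells, less output per infected cell, or both. Report the fold reduction against the control vector, with its variation across the three independent runs.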